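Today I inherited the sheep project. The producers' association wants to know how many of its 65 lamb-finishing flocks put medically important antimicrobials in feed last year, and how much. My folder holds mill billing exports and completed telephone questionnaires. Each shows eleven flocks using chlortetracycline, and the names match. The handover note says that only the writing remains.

I am tempted to call eleven confirmed, but what would happen if a shepherd picked up premix at the clinic during a bad week of pneumonia? The mill would have no record. Months later, the shepherd might not think of it as medicated feed. That flock would be negative twice, and my sources would still match perfectly.

So my first job is to request prescriptions and sales ledgers from every practice attending these flocks, especially the 54 apparent nonusers. I need handwritten scripts and earlier ones still in force. I will also phone back about outbreaks and anything from the vet that went into feed or milk.

I will trace each script to a mill load, a clinic sale or no purchase, checking the ledgers before listing it separately as unfilled. Then I will work backward from loads to catch those without scripts. Any purchase or reported use makes a flock count.

For amounts, kilograms of feed times mg/kg, divided by 1000, gives grams. Where feed weight is absent, I will multiply lambs by treatment days by daily intake, using sheep intakes because calf defaults will not transfer. I must check whether a duration is just the script's validity, and whether a head count means one group or the annual crop. Shepherds can fill the blanks. I will prorate to the year and divide by animal-years.

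Lin's coefficient and Bland–Altman plots will describe agreement, with medically important drugs analyzed on their own so that ionophores cannot mask a mismatch.

In dairy herds, this route can hide around half the users. That rests on little evidence and may not hold for sheep, so I cannot simply double eleven. The ledgers may even show that these clinics sell no premix. Sales will not prove that lambs ate the drug, either. Until the records arrive, my draft will say "at least eleven flocks, since both sources may miss direct veterinary supply."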